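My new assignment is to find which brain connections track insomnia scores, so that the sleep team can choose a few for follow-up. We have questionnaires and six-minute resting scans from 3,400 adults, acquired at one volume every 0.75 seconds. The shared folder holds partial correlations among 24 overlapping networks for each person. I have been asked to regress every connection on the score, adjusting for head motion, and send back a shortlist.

My shortlist can only be as good as those edges. With 24 modes, parts of a network that fluctuate differently must share a time course. An apparent insomnia connection could therefore reflect how the parts happen to mix in each sleeper.

So the regressions wait while I refit with stochastic PROFUMO at 100 and 150 modes. I expect the big networks to persist, joined by overlapping modes for their parts, with sparser connectivity that agrees far better across adults. I need to confirm that the additions hold real signal at group and subject level. The classic algorithm can prune down to roughly 40, and changing versions may not cure that.

I'll match maps one to one against the original 24, keeping matched modes, unmatched modes and the edges between them. Edges will be Fisher-transformed partial correlations, with Tikhonov regularisation starting at 0.01.

I'll pick the size by cross-validated prediction of a trait outside the insomnia analysis. Since better agreement might partly be shrinkage, I'll also check that split halves identify individuals using time courses extracted without the group prior. Then I can test insomnia.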